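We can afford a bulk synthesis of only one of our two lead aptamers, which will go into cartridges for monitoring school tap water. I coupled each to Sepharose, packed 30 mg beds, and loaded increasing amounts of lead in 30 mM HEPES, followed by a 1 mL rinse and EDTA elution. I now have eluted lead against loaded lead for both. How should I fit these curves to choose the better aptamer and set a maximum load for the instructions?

Remeasure the curves before fitting them. In dilute HEPES, lead also sticks to the backbone and support, so your ranking and load limit could reflect binding that has nothing to do with either sequence.

Switch to plain 5 mM MgCl₂, pH 6.0, which suppresses that contribution, and add a third bed carrying poly-T. Using solutions at 4 °C, condition with 5 mL, load 1 mL with its pH checked after spiking, and increase the wash to 5 mL. Elute at room temperature using three 250 µL portions of 1 mM EDTA, pH 6.0, each held for seven minutes.

Begin with 30 ng each of lead, cadmium and cobalt, and assay all fractions. Calculate recovery as 100 × concentration × fraction volume / mass loaded. Look for around 80% of the lead from the aptamers, around 10% from poly-T, and little cadmium or cobalt. A high control calls for more washing or another look at the medium.

Only then increase the load until recovery falls, probably at 250–600 ng. Buy the aptamer that stays selective over the wider range, and set your limit below its decline. Neither will remove copper from plumbing.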